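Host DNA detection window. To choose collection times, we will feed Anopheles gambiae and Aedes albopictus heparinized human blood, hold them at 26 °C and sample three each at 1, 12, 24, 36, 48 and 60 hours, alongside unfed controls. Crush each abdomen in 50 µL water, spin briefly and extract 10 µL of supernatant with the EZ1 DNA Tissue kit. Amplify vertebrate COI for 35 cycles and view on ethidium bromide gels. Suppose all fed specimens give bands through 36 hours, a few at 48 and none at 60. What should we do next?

A blank lane could mean either digested host DNA or a failed extraction, so the distribution of the blanks matters. Extraction failures should be scattered across time points. Here all 24 fed specimens from 1 to 36 hours amplify, the blanks begin at 48 hours, and all six at 60 hours are negative. Sporadic failure would be very unlikely to produce that order, while digestion predicts it, since a blood meal is largely broken down within two to three days at 26 °C. An occasional failed extraction at 48 hours would not alter the choice of window either, because that rests on the positive results.

With the unfed controls blank, we can take detection as dependable through 36 hours in both species, patchy at 48 and lost by 60 under these conditions.

We should go ahead with collections timed to fall within 36 hours of feeding. Collect resting females in the morning, favour engorged and half-gravid specimens, and freeze them promptly to stop digestion, keeping the same extraction and PCR protocol.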